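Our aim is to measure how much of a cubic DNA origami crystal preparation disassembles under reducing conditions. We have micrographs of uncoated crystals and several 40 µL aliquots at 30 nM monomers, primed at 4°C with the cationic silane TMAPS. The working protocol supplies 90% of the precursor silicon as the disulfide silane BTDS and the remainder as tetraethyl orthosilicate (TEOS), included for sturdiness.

First, remove TEOS from the protocol. Its small share can still make coatings resist glutathione, likely because it deposits ahead of bulky BTDS. BTDS alone needs generous dosing, so each aliquot will receive about 1.9 µL undiluted, eight hours of stepwise warming to room temperature, and overnight shaking.

We will count surviving crystals after reduction (fresh 10 mM glutathione, three hours), washing, and magnesium chelation (at least three hours). If unreduced controls collapse, we will increase dose and time. Findings elsewhere are few and mixed, so the analyst must also check the original formulation.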